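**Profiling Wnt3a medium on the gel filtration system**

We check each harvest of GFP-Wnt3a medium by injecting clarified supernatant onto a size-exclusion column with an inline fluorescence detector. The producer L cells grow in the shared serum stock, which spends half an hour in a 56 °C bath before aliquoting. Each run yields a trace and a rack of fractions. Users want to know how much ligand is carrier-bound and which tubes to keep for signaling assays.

1. Expect most Wnt3a to elute early, in large assemblies. Our water-bath treatment weakens serum's ability to form the Wnt3a–afamin complex, so collecting only that peak would lose most of the ligand.
2. Grow parallel cultures with untreated serum, heated serum from the same lot, and heated serum plus purified afamin. Recovery of the later-eluting Wnt peak with afamin ties its loss to the carrier.
3. Inject unconcentrated samples without detergent, because concentration and detergent can change assembly. Include parental-cell medium to locate albumin-associated fluorescence.
4. Compare areas, because broad peaks look deceptively minor. Even untreated serum leaves around half the signal in assemblies.
5. Compare injected and recovered fluorescence, since columns dilute samples and can retain Wnt. Small oligomers may also overlap the complex, so blot fractions for afamin.
6. Keep the early tubes and measure reporter activity per background-subtracted fluorescence. The assemblies appear to signal and can be dispersed by Wnt-binding proteins.
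7. Use unheated or supplemented serum whenever you need the carrier-bound form, because the shared stock yields less.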